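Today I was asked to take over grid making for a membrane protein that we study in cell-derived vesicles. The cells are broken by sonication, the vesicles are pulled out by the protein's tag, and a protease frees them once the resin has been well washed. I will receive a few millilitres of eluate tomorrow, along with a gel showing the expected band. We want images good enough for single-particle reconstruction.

Most people would just concentrate and plunge, and that was my first thought. Yet washed vesicles can still give poor contrast, probably from small leftovers that a concentrator does not reliably remove. I will put the eluate through a Superose 6 sizing column, collect the void peak, concentrate that and freeze straight away. Running in the void is useful because the vesicles leave the smaller material behind, so they can look much clearer and spread better. The evidence is slim, so I will compare against untreated eluate, matching vesicle concentration and ice thickness.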